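Why would faster splicing leave no mark? I've been reading that it should make the treated-to-control RNA signal slope down along an intron. In chromatin preparations the profile can stay level, probably because discarded introns remain in the sample and slope the other way.

Then there's the rubber hand illusion. Swap in a hand from the wrong side, and people feel less ownership, yet apparently still feel touch on both real and rubber hands. Average those ratings and the effect shrinks. Each time, something responsive seems to get lumped with something that doesn't follow it.

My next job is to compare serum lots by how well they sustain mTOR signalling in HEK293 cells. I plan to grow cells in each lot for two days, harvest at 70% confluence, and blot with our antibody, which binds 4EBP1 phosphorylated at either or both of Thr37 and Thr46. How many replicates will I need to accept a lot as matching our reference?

I'd be lumping too. Doubly phosphorylated protein is my ownership rating, and the single form could dilute its change, as touch does, or oppose it, as those introns probably do. I don't know that weaker serum shifts double to single. If it does, extra replicates would only make me surer of passing a poor lot.

Equal bands needn't mean equal signalling, so the replicate count must wait for a pilot. I'll digest 150 µg per culture, keeping the sites together, spike equal heavy standards for both forms, and capture with the same antibody. Mass spectrometry will give each form against its standard, corrected for total 4EBP1. Allowing up to about 25% technical variation, I'll set replication from each form's scatter between cultures.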